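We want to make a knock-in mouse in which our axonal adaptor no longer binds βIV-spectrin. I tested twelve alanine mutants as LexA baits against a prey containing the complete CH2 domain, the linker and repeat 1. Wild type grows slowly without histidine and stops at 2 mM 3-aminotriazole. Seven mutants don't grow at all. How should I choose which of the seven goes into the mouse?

Growth on these plates occurs when enough bait and prey associate to push HIS3 expression over a threshold. Your wild type barely clears it, so a slight defect and a complete loss of binding both give a blank plate. You can't choose an allele yet.

The prey may be the limitation. Although it lacks CH1, it retains the first helix of CH2, which suppresses binding in related β-spectrins. Align βIV with mouse βII and start a new prey at the equivalent of βII residue 185, just past that helix. Keep your present C-terminal end.

Compare both preys with wild-type bait at 0, 1, 2, 5 and 10 mM 3-aminotriazole, continuing up to 200 mM. This checks whether the effect extends to your pair. Include a similarly truncated paralogue to look for stickiness.

If the interaction strengthens, retest all twelve mutants. Favor one that is normally expressed yet fails even at low stringency. Then test it in neurons before ordering the mouse, since losing a yeast interaction need not alter cellular function.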